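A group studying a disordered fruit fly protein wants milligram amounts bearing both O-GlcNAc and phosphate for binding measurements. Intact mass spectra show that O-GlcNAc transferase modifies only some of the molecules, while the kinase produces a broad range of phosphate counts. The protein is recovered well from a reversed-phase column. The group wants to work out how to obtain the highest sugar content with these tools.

A chromatographic peak is the sum of the peaks of every form present, and one GlcNAc shifts a protein's retention only slightly. Call that shift d and the peak width w. Fractions differ usefully in sugar content only if d/w is large enough.

Mixed phosphoforms add their own retention spread, s, giving a width near √(w² + s²). When s greatly exceeds d, every fraction has almost the crude sugar content. This probably explains why C8 enriches glycosylated tau only before phosphorylation.

Now let g be the crude sugar count. Phosphorylating first yields bg, where the boost b is only about 1.4 for tau. Glycosylating first yields Eg, where the enrichment E rises with stricter pooling, and recycling recovers some of the rejected protein. Tau's subsequent phosphorylation is barely affected.

The procedure follows: glycosylate, collect narrow fractions, count sugars as mass gain/203 Da, recycle the poor fractions, and phosphorylate the enriched pool last.

Neither factor is known for the fly protein. Check on a small scale that sugar content varies across its peak and that the kinase still works afterward.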